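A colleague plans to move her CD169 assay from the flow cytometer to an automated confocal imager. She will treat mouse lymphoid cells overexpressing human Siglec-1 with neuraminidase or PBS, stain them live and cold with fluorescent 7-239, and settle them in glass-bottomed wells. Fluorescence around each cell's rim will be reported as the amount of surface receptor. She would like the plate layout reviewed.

Add wells stained with clone 7D2, and base the abundance comparison on those. The imager counts bound antibody just as the cytometer does. Surface sialic acids impede 7-239 on these cells, so the rim can brighten after neuraminidase without gaining receptor. Staining with 7D2 goes up only a little.

Why would the sugars impede an antibody that binds at nanomolar concentrations? My best guess is that they fill the ligand site of Siglec-1 on the same membrane and screen the epitope.

Give each treatment three sets of wells, one for 7D2, one for 7-239 and one for MAL-II, a lectin whose signal should fall after successful digestion. Keeping the clones apart prevents interference. Hold exposure constant across treatments for each stain, subtract background, and calculate the treated-to-PBS ratio of rim intensity. A much higher ratio for 7-239 than for 7D2 cannot be put down to extra receptor alone.

The plate can go ahead with those additions, with 7D2 intensity reported as an approximate receptor level.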